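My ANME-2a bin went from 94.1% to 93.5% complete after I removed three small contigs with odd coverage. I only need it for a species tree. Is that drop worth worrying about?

No, that drop is nothing to worry about. A change of 0.6 percentage points is about what losing one marker gene would do in CheckM, and it is well within the uncertainty of the estimate. At 93.5%, the bin is comfortably complete enough for a species tree, where a little missing data matters much less than a marker from the wrong organism.

Keep the cleaned bin, note which contigs you removed, and go ahead. GTDB-Tk's identify and align steps will give you a concatenated alignment of its 53 archaeal markers to take into IQ-TREE.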